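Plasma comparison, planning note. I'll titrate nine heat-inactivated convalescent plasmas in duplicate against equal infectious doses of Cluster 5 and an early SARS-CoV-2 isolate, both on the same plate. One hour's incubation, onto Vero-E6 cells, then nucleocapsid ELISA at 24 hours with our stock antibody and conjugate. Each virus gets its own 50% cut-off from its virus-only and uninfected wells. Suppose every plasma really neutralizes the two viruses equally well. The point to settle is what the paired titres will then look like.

The ELISA measures nucleocapsid made by virus that escaped neutralization. The titre is the plasma dilution at which the signal falls halfway between that virus's own virus-only and uninfected wells, so it depends on relative signal.

Could the stock antibody or conjugate lot create a difference between the viruses? Both are read with the same reagents on the same plate, so a weak or strong lot affects both. The Cluster 5 changes relevant to neutralization are in spike, whereas detection is through nucleocapsid. Even if the antibody bound one virus's nucleocapsid somewhat less well, test wells and virus-only wells would scale together, leaving the 50% crossing essentially where it was. Reagents are not a credible source of a shift here.

Expect the paired titres to agree within ordinary assay scatter, roughly twofold. Plasmas may differ widely from one another, but each should give similar values against both viruses, with small differences in either direction. The nine points should lie along the line of identity, with a geometric mean titre ratio close to 1.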